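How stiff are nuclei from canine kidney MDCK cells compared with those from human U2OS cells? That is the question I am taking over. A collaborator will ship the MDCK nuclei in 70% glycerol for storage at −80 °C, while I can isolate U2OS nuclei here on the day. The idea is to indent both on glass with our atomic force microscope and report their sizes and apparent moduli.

As proposed, cell line and storage history would change together. With HeLa nuclei, this storage takes about a quarter off the width and a third off the height, as seen on glass shortly after dilution. I have no assurance that either of my lines does the same, or that absolute stiffness is untouched. My order of work follows from that.

1. Above all, I'll arrange matching histories, either by freezing U2OS nuclei exactly as the collaborator does or by obtaining live MDCK cells. I'll also use one measurement buffer, because its composition affects stored nuclei.

2. The lines might shrink unequally even then. For each, I'll arrange for one isolation to be divided into a fresh portion, a glycerol-only portion and a portion frozen in glycerol. We need roughly 20 brightfield widths per portion in the same final buffer, after five minutes and after one to two hours.

3. With no gap, fresh widths remain usable. A closing gap calls for longer equilibration, and a lasting one means histories must stay matched. Freezing is the likelier culprit in HeLa, though glycerol hasn't been ruled out, so I'll try a different medium if glycerol alone shrinks ours.

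4. For moduli, I'll start from each nucleus's own optical width and probe-measured height, using a contact model that accounts for adhesion. I'll image a few in three dimensions and look for calculated contact radii within about 15% of the imaged ones.

5. I'll repeat with independent preparations, which should agree in size and modulus within each line.

I won't correct for shrinkage using the roughly inverse-square relation between radius and apparent modulus across lines. Size is tied up with cell line there, and it also enters the modulus calculation.

I'll write to the collaborator today for the exact storage procedure and rank the lines only under matched conditions.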